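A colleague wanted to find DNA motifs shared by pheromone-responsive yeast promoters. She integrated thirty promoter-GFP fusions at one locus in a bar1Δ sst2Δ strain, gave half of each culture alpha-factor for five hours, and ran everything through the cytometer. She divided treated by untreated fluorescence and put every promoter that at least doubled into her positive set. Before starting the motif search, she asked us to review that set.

The set is not ready, because a promoter can pass her cutoff without being regulated. In sensitized strains like hers, pheromone can raise reporter protein per cell about three- to fourfold regardless of promoter. This general boost multiplies any specific change, so her positives could include unresponsive and even mildly repressed promoters. Their sequences would dilute a real motif or suggest a false one.

The most important omission is a constitutive reference. She should rebuild the set as follows.

1. Place the same GFP under the PGK1 and TDH3 promoters, at the same locus and in the same background. Treat these strains and a GFP-free strain alongside the panel at every dose and time used.
2. Record side scatter (SSC) as a proxy for size and shape, and make sure the gates keep shmoos.
3. Subtract the signal of the identically treated GFP-free strain to get F. The raw fold change is R = F(treated)/F(untreated).
4. Compute N = F/SSC from linear values, followed by N(treated)/N(untreated).
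5. Confirm that this ratio is near one for both references. If it is not, scatter has failed to capture the boost adequately.
6. Use the references' raw fold changes as the boost B, and calculate R/B as a cross-check, carrying replicate uncertainty from both terms. She must measure B in her own conditions.
7. Classify corrected values clearly above one as candidate induction, those clearly below one as candidate repression, and those near one as no detectable specific regulation. Confirm the candidates by measuring mRNA.

Showing that the hits depend on dose or Ste12 would not rescue the original set, since the boost depends on both. Deleting FAR1 would not remove it either.

She should report raw and corrected values together and search the confirmed induced promoters for motifs. Those near one will make a useful background set.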